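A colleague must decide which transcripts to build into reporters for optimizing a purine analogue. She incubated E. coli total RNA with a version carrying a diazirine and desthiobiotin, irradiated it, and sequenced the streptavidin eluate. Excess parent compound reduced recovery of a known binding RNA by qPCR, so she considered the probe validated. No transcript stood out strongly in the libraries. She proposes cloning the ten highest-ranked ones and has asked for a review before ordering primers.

The cloning should wait, because this ranking may mostly reflect background. Desthiobiotin was present under the lamp, where weak RNA contacts apparently made by the tag or linker become covalent. Real binders can disappear among the extra captured transcripts. Her competition result shows that the known RNA binds the ligand, but says nothing about how much else came down.

She should repeat the experiment with the tag added afterwards. Although roughly half the material may be lost, selectivity is what her choice of reporters depends on.

She needs two diazirine compounds with compact terminal alkynes, one with the ligand and one without. After setting aside input, she should mix each with 5–10 µg of refolded RNA for 30 minutes, give 15 minutes of 365 nm light, and precipitate with ethanol. Tagging then takes an hour at 37 °C in 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate. She should precipitate again, denature, and bind to streptavidin beads for an hour. The beads are washed twice apiece with 1% SDS, 50 mM NaCl buffer and 500 mM NaCl buffer. Five minutes at 95 °C in 95% formamide with 10 mM EDTA releases the RNA for column cleanup.

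A 10–100 µM RT-qPCR pilot should identify the dose that best separates the known binder from two unrelated RNAs. Percent recovery is 100 × f × 2^(Ct_input − Ct_pulldown), where f is the fraction set aside. The ligand-free compound should yield almost nothing, and competitor should leave the unrelated RNAs unchanged.

She should sequence triplicates against that control, depleting rRNA for messenger coverage. Real effects may be under twofold. Transcripts with log₂ fold change above 0.5 and adjusted p below 0.05 deserve reporters once competition confirms them. The pilot matters because this advice rests on a single ligand–riboswitch pair.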